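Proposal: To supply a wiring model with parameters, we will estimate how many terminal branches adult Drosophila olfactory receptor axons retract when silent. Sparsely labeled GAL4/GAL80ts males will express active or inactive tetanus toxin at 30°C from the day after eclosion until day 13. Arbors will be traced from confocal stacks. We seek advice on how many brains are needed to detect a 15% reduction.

Review: Sample size depends on what produces the difference, and this design applies a full-strength intervention for a long time to the structure being scored. Such exposure can break a preparation as well as switch off one function. In mouse cortex, silencing inhibitory neurons with too much light can leave activity permanently bursty, so later trials describe an altered circuit.

The equivalent of bright light here is twelve days of maximal induction. A branch lost to injury would be traced as a branch retracted, probably inflating the model's parameter. Inactive toxin causes neither loss, so cannot distinguish them, and more brains would only make the biased estimate more precise.

Active tetanus toxin can injure these axons even when confined to adulthood, particularly in young flies and with warmer induction. Please use the lowest effective dose. Start with adults held at 17°C for about eight days, followed by four days at 27.5°C. Pilot a few ages, temperatures and durations, scoring fragmentation blind and testing transmission by projection neuron imaging. Then calculate the number of brains from the variance under the mildest condition that blocks output.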